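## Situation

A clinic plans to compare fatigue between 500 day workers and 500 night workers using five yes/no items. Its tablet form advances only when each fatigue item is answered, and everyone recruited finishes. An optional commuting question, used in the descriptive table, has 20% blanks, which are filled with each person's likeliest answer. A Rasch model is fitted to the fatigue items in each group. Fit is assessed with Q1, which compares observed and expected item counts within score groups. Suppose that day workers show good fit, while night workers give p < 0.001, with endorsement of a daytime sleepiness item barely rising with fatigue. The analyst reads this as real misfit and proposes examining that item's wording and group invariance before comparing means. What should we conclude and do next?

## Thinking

The question is whether anything between the tablet and the test could have manufactured the misfit. Each worker must answer all five fatigue items, and everyone finishes, so each group supplies 500 complete response patterns without selection through dropout.

Filling blanks with the likeliest answer can make data artificially regular and distort a fit statistic. Here, however, the filled values belong to the commuting question and go only into the descriptive table. They enter neither the fatigue score nor the score groups nor the expected counts. That concern falls away.

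Compulsory answering could produce guesses where a question does not apply. Yet both groups use the same form, and guessing concentrated on one item among night workers would itself be a problem with that item, which the proposed review would address.

The responses are next sorted by total score. Workers scoring zero or five carry no information about conditional item fit, leaving four informative score groups. If many night workers sit at the ceiling, some cells could be thin and the exact p-value less trustworthy. Nothing stated suggests this, and 500 people would ordinarily populate four groups adequately. The opposite worry, that a large sample has flagged a trivial departure, fits poorly with the observed pattern. The Rasch model requires every item to rise with fatigue at the same rate on the logit scale, and a nearly flat item is a substantial departure.

There is also a plausible cause. People who work nights may be sleepy by day whatever their general fatigue, or may be asleep then and unsure how to answer. That explanation is unproven, and good fit in one group alongside poor fit in the other does not formally establish a group difference. The proposed invariance analysis tests exactly that.

The misfit is very likely real, and equal totals cannot yet be assumed to mean equal fatigue across shifts. The analyst should proceed as proposed, examining the item's wording and group invariance before comparing means.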